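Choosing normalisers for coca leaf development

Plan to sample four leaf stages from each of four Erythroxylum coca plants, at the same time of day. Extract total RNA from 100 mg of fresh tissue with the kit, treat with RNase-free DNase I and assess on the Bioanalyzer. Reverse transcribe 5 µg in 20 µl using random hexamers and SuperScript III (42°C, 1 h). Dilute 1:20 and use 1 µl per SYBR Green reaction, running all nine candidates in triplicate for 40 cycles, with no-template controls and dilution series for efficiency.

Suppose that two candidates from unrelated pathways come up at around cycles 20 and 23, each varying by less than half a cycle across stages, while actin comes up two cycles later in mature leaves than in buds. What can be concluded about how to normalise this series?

Let's follow a transcript from leaf to well. Sampling at one time of day puts every leaf at the same point in its daily cycle. Picking starts a wound response within minutes, but abundant housekeeping messages generally last hours, so with prompt freezing or lysis we capture their developmental levels. The Bioanalyzer then tells us whether they survived extraction.

Could surviving genomic DNA travel alongside our transcript and fake stability? Each well receives cDNA from 12.5 ng of RNA. Even 1% DNA carryover would supply very roughly a hundred gene copies, appearing near cycle 30. That is about 1% of a signal at cycle 23, so DNase would have to fail badly to matter. A no-RT well can confirm this, which the no-template control cannot.

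Our transcript might also meet mature-leaf phenolics that hinder reverse transcription, making actin look late. But the other two messages share that tube and barely move, so general inhibition is a poor explanation. Actin more plausibly falls because cells that have stopped dividing and expanding need less of it.

We can therefore normalise this series to the geometric mean of the two stable candidates' efficiency-corrected quantities. Their unrelated pathways make a shared drift unlikely, and their three-cycle separation is harmless. We should drop actin, which falls roughly fourfold relative to total RNA and would make an unchanged target appear fourfold induced in mature leaves. This conclusion covers these leaf stages and conditions, with expression measured per amount of RNA.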